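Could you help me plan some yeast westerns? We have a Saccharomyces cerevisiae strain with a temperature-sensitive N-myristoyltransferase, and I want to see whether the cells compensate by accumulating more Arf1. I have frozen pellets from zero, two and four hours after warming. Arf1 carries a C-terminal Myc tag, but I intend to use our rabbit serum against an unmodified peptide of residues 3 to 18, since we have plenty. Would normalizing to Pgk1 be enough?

A serum against an unmodified N-terminal peptide can detect the unmyristoylated protein while barely seeing the myristoylated form, even on an SDS blot and with Gly2 outside the peptide. Warming your strain should increase unmodified Arf1, so the band could brighten with no rise in total protein. Pgk1 cannot correct that.

First, answer your abundance question with Myc normalized to Pgk1.

Second, test the serum, because evidence for this behavior is limited and yours may differ. Make tagged Arf1 in bacteria with and without the transferase. Confirm by intact mass that the modified standard has fully shifted by 210 Da.

Third, probe dilutions of standards and samples with both antibodies. Using the tagged band within the linear range, divide serum signal by Myc signal and normalize to the unmodified standard. Call the result r for the modified standard and R for each sample.

If r is near one, either antibody measures total Arf1. If it is low, estimate the unmodified fraction as (R − r)/(1 − r), after checking that relationship with known mixtures.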